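**Scheduling work with modified receptors**

A virologist might reasonably assume that a mutant polymerase which assembles properly has lost only the targeted activity. Yet one influenza mutant unable to bind RNA caps also loses a host partner. Its faster nuclear movement probably owes something to that, although cap binding gets the credit.

Likewise, shortening a protein's tail to loosen its binding to the adaptor 14-3-3 also hinders the phosphorylation on which binding depends. Cells then overstate the loss of affinity. Both readouts contain an extra defect that nobody intended.

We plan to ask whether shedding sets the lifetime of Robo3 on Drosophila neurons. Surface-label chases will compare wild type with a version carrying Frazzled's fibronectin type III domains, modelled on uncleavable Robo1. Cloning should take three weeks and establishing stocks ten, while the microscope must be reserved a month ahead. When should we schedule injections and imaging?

This timetable rests on a borrowed alteration being selective. Where activities depend on the same stretch of protein, removing one can take others along. Here the counterpart of the host partner or kinase is RPTP69d, which promotes Robo3's presence at the surface. Any change in residence caused by losing it would be misread as an effect of shedding.

In cultured cells, the Robo3 chimera does lose detectable RPTP69d binding. Unlike the mutants above, it also misses its target, since cleavage continues unchanged. Restoring the partner would therefore be insufficient. Allow for a redesign, which may not succeed:

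1. Reserve the first block of time for mapping Robo3's cleavage site.
2. Clone several small deletions or length-preserving substitutions in parallel.
3. At similar expression, require reduced cleavage and ectodomain release.
4. Verify binding to Slit and RPTP69d, and a normal RPTP69d-driven surface increase.
5. Inject only passing candidates, and book imaging once resistance is confirmed in neural tissue.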